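Read hastily, an unbroken layer of host cells says that a drug has killed the Toxoplasma parasites added to it. But some mutants are alive in there, and will take nearly twice the usual week to produce the bare patches that researchers count.

An equally hasty reader would declare certain mutant mice unable to respond to the signal that lets embryos implant. Their wombs are actually ready a day late, when the same signal works. Both verdicts hold an impaired system to a healthy one's calendar.

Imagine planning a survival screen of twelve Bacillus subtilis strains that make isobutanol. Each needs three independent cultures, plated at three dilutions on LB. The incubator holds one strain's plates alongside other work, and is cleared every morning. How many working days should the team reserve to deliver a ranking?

That morning clearance imposes another healthy calendar, under which lateness would pass for death. Colonies, like parasite patches, require growth as well as survival, so a hardy strain that restarts slowly could be rejected. In E. coli stressed by making fatty acids, colonies can accumulate for about five days, with different delays in similar strains. Whether these Bacillus strains do so needs checking.

Reserve the twelve plating days plus at least a week, and find shelf space. Move each morning's plates there, guard against drying, and mark fresh colonies daily until every strain has had two consecutive days with none. Rank by final colonies per cell plated, keeping recovery time as a separate result.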